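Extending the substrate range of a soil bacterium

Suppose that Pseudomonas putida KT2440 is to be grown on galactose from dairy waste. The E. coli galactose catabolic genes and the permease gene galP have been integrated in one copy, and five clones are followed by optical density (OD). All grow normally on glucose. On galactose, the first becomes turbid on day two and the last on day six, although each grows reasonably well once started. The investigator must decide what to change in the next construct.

First test whether something in the cassette harms the cells. A stronger promoter or second permease is tempting, but late, uneven growth suggests that each culture is waiting for a mutant to take over. If that mutant succeeds by losing an imported activity, raising expression will make matters worse.

Arabinose use in P. taiwanensis illustrates the danger. In a host carrying a xylose isomerase module with XylE, the E. coli transporter gene araE impairs growth even in single copy under its native promoter, whereas araCBAD alone works well. Results differ among laboratories, so check your own system as follows.

1. Confirm the host's genotype, noting transporters that might already admit the sugar.
2. Build a catabolic cassette without galP, keeping the original for comparison.
3. Follow independent clones of both on galactose and glucose for up to a week. Record lag separately from growth rate, the slope of ln(OD) against time. Glucose alone can hide the defect.
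4. Purify colonies from late cultures and retest them on galactose. Prompt growth now suggests an inherited change.
5. Sequence isolates from separate cultures, beginning with the cassette. Repeated stops or frameshifts in one gene argue for removing it. For an amino acid substitution, delete the gene to see whether it is still needed. A required enzyme may need adjusting instead.
6. Rebuild the candidate change in the unevolved parent. Accept the explanation only when both lag and rate match the evolved isolates.

The last step matters most, because an evolved isolate may carry other helpful mutations. If the minimal cassette fails, uptake may really be limiting, particularly at low sugar concentrations. In that event, restore the permease at several weak expression levels.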